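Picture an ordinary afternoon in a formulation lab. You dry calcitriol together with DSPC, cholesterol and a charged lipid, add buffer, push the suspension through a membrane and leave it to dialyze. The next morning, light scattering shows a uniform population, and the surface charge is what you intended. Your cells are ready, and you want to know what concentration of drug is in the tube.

That concentration is whatever survives the processing. Drug that fails to enter the bilayer can stay behind in the extruder or leave during dialysis, and the lipids form good vesicles regardless. You might expect such a greasy molecule to load completely. Yet DSPC with cholesterol holds on to about one part in fifty, whichever sign the charge has. Put unsaturated DOPC in its place and you keep about three parts in five, at nearly the same size and zeta potential. Chain packing is the likely explanation, though it is unproven.

So choose DOPC unless you need rigidity. Then measure calcitriol by reversed-phase chromatography before extrusion and after dialysis. Divide the second concentration by the first, correct for volume, and multiply by a hundred to get percent loading. Follow the lipid too, so that you can recognize lost vesicles. Dose your cells from the measured drug concentration every time, because these rough fractions come from few formulations and yours may differ.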